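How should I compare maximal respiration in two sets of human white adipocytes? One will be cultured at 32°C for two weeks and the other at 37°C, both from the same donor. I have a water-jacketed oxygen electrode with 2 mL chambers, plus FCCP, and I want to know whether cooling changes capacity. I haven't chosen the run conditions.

Best answer: You have two differently conditioned samples and an instrument that invites one setting for both. Any single setting may favour one sample enough to erase a real difference. In medaka eggs, two DNA constructs that yield equal protein when injected into the cytoplasm differ severalfold when injected into the yolk, possibly because one works especially well around it.

Your equivalent of the injection site is the jacket temperature. Defaulting to 37°C might make you miss a gain in the cooled cells.

In mouse adipocytes adapted to 31°C, a higher FCCP maximum shows at 31°C but can be hidden at 37°C, although the basal increase shows at both. The reason is unknown, and for human cells this is only a suspicion. Measure both cultures at 32°C and 37°C, calibrating the electrode and titrating FCCP at each. Subtract the rotenone/antimycin-resistant rate and normalize to DNA. Masking should appear as an advantage at 32°C that shrinks on warming. Don't infer unchanged capacity from a tie at 37°C alone.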